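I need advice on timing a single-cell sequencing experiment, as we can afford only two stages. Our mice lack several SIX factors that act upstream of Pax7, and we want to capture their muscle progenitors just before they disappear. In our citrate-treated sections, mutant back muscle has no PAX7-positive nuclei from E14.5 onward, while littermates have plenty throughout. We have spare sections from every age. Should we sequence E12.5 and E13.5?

Most people would sample just before the first zero, but that could be days too early. Without SIX factors, progenitors may persist with too little PAX7 for a stain that suits littermates.

Recheck the timeline first. Give spare mutant sections 10 minutes in −20°C acetone and 10 minutes of air-drying before blocking. Evidence for this is limited, so compare acetone, citrate and both, alongside no-primary controls. Restain both genotypes at all ages with whichever best reveals mutant nuclei, and cross-check MYOD and myogenin. Then choose stages preceding the verified disappearance.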